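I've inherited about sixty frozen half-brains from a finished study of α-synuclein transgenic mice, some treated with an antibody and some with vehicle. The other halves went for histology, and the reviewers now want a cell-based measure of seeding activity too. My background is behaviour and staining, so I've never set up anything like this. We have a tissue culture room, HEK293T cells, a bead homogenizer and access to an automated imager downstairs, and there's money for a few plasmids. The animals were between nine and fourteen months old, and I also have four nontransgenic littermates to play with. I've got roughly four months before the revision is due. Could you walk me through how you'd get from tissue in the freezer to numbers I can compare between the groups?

I'd use HEK293T cells expressing A53T α-synuclein-YFP and count inclusions on your imager. Request an established line now, since making one takes six to eight weeks (transfect, select, pick clones with diffuse fluorescence). If your mice carry E46K or received E46K fibrils, also pilot full-length E46K,A53T. Either single mutant can miss E46K seeds, possibly because the reporter must both fit their fold and aggregate faster than cells divide.

Bead-homogenize the same region from each brain at 10% w/v in cold PBS with protease inhibitors. Sonicate, spin at 3,000 g for five minutes, equalize protein and freeze aliquots. Seeds are hazardous, so agree containment and decontamination locally.

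Pilot 1 to 10 µg protein with 0.5 µL Lipofectamine 2000 per 96-well, comparing your most pathological vehicle brains with nontransgenics, and pick a nonsaturating dose. Run everything blinded in triplicate, mixing groups across plates with a shared positive pool.

Fix at 72 hours, stain nuclei and score the percentage of inclusion-bearing cells. Analyse one value per mouse, adjusting for age.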